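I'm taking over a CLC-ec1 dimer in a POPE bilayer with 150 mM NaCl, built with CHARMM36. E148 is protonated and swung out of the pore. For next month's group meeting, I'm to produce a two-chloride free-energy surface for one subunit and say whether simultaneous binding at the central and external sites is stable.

The natural first move is to bias the two chlorides and let the protein do what it likes. With short windows in this setup, that gives no double-occupancy minimum. Holding F357 χ1 near −70° gives none either, while holding it near −160° gives one, although the residue contacts chloride through its backbone. Occupancy changes the favored rotamer too.

I'll therefore budget for two extra surfaces, one conditional on each angle. Windows go every 0.5 Å at 20 kcal/mol/Å², for 500 ps with the first 50 ps removed. For internal consistency, I'll also scan χ1 at each occupancy from both rotamers, in 10° steps at 20 kcal/mol/rad².

I mustn't present the −160° surface as the verdict. Perhaps free windows flip too seldom to find the well, but perhaps the restraint supports a state that equilibrium disfavors. I need the rotamers' weights, so I'll bias χ1 along with both chlorides, converge from either start, and integrate over χ1. That surface goes on my conclusion slide, with or without a well.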